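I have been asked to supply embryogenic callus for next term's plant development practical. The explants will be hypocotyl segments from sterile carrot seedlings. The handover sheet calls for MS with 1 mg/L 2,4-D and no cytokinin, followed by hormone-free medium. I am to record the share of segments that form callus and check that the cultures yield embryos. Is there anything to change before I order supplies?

A callus count only tells me something useful if that callus can live and form embryos, and this depends on the explant as well as the medium. Mature Catalpa bungei embryos come to mind. In the seed family where the problem is known, 2,4-D with little cytokinin gives just brown callus that dies with continued subculture. For those I would start on MS with 1.5 mg/L benzyladenine and 0.2 mg/L NAA.

But my explants are carrot hypocotyls. For them, 2,4-D with little or no cytokinin is a long-established route to embryogenic callus, and embryos develop once the auxin is withdrawn. The catalpa problem gives me no reason to abandon that, or to buy zeatin and DKW salts. I also have no need to select for green tissue, since embryogenic carrot callus is commonly cream or yellowish.

I will follow the sheet: induce on 2,4-D, count the callusing segments, subculture healthy friable tissue and transfer some to hormone-free medium ahead of the class. The usual order can go in.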